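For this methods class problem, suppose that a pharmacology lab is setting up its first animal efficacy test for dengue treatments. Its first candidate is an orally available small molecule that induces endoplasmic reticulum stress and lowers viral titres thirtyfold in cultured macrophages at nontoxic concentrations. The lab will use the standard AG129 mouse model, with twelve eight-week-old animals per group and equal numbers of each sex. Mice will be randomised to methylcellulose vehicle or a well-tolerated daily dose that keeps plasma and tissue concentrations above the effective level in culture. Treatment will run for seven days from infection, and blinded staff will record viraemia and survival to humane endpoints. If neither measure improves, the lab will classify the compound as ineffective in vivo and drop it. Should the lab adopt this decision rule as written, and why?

The rule is sound only if a negative result would mean that the compound cannot work in an animal. Several ordinary explanations for a false negative are already covered. Plasma and tissue exposure exceed the effective level, the dose is tolerated, and treatment starts at infection. Randomisation and blinding limit bias, while twelve animals per group should reveal a viraemia change approaching that seen in culture. Simple cell killing is an unlikely explanation for the original result, since the concentrations were nontoxic.

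What remains is whether this mouse can support the drug's mechanism. AG129 mice lack receptors for both type I and type II interferons, which is why dengue replicates well in them. That matters little for a direct inhibitor of a viral enzyme, but this candidate acts on the host. Endoplasmic reticulum stress can amplify interferon production and innate antiviral signalling, and macrophages are normally capable of responding to the interferon they make.

The thirtyfold reduction could therefore depend on a pathway that the mice lack. This is not established, because such stress might instead restrict translation or disrupt the membranes on which dengue replicates, and those effects could persist in AG129 mice. Nothing stated distinguishes these possibilities. Both endpoints would fail together if interferon were required, and the model's standard status offers no protection against that.

The lab should not adopt the rule as written. It should first compare the compound's activity in wild-type and AG129 macrophages, each against its own vehicle control. If activity persists without the receptors, a negative mouse result is reasonable grounds for dropping it. If activity is lost only in AG129 cells, efficacy must be judged in a system with intact interferon signalling. Interferon dependence is plausible but uncertain, whereas it is very clear that the proposed experiment alone cannot separate it from true inefficacy.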